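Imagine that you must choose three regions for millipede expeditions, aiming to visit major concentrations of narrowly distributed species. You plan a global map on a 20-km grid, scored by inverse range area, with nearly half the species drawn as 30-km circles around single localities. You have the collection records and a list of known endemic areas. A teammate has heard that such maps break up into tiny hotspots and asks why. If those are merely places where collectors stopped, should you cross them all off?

Part of the answer is arithmetic, and that part is certain. Inverse area gives every species the same total weight and spreads it across its range. Squeeze that into a circle of 2,827 square kilometers, and each cell gets about fifty times what it would from a range of 140,000. With many such circles, tiny hotspots can take over the map.

But why is each of those species known from one place? It may live more widely and have been collected only there, or it may really be confined. The collecting explanation has not been demonstrated, so you have no grounds for crossing them all off.

Here is how you choose. Weight each species by 1/(A + c), where A is its range area. Start with c at 60,000 square kilometers, which brings our fiftyfold contrast down to about three. Sum the weights in each cell, project to equal area, and call the top ten percent of land your centers. Repeat with c at zero, 15,000 and 120,000.

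Now lay record density and the known endemic areas over those maps. If there are hardly any specks at zero, stay with inverse area. If people have searched the surroundings well without finding those millipedes, add little or nothing. If the specks are collecting stops in unsampled country, choose a constant that fades them and leaves the known small centers standing. Push it too far and you are nearly just counting species.

That is a partial remedy, so next estimate the sampling bias left over. Fit a random forest, cross-validated spatially, that predicts log rarity from sampling density, climate, elevation, biogeographic realm and vertebrate rarity. Predict again with density at its maximum everywhere, and see which centers stay in the top tenth.

Send your expeditions to three high-ranking regions on your chosen map, favoring those that also hold up in that modeled scenario.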